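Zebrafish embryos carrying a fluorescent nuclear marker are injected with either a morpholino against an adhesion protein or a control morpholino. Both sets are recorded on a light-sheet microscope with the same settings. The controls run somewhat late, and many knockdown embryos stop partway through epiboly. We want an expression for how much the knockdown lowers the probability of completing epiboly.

Let c be the control completion probability without filming. Knockdown subtracts k, filming subtracts f, and any extra vulnerability of knockdown embryos to filming subtracts s.

Recorded controls complete with probability c − f, and recorded knockdowns with probability c − f − k − s. Their difference is k + s. Matching the settings therefore removes f but leaves s, which could be the entire gap.

Without filming, f and s vanish. So raise both kinds of injected siblings unfilmed, and score epiboly once, at the same age. Control minus knockdown now estimates k.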